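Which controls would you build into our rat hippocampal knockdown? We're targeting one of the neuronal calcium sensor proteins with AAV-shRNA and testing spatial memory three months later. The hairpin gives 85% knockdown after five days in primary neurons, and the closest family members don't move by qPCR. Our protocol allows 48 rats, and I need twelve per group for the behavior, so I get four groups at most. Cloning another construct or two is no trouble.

I'd use these four groups, matched for capsid, promoter, reporter and total dose:

- A non-targeting hairpin controls for surgery, virus and shRNA load.
- Your current hairpin tests the hypothesis.
- A second, non-overlapping hairpin of similar potency makes off-target effects unlikely if it agrees.
- Your current hairpin plus an shRNA-resistant cDNA tests rescue.

Validate the new constructs in neurons first. If you can't get near-endogenous rescue expression, substitute a reporter-only group, since excess calcium sensor may itself alter memory.

Five days in culture won't reveal chronic shRNA toxicity, so use the lowest effective dose and consider a miRNA scaffold throughout. Run behavior blind, with visible-platform or locomotor controls. Afterwards, use one hemisphere for spread, NeuN, Iba1 and GFAP, and the other for target and paralog protein, since compensation can develop slowly. A relative's protein can also fall in vivo while its mRNA holds steady. That may not happen in this family, but check with paralog-specific antibodies before crediting the target alone.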